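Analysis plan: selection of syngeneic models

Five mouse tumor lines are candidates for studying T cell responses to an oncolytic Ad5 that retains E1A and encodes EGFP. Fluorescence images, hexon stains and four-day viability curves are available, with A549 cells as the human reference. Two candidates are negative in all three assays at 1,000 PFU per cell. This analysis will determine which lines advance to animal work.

Retain every line that newly expresses E1A, regardless of EGFP, hexon or killing. Infection can stall early in mouse cells that nevertheless raise MHC I and CD80 and form treatment-responsive tumors.

We will blot for E1A 24 and 48 hours after exposure to 0, 10, 100 and 1,000 PFU per cell. Immediately washed samples will control for carryover, and RT-qPCR with no-reverse-transcriptase controls will resolve faint bands. Exclusion requires undetectable E1A at the top dose with A549 positive. Because supporting evidence is narrow, efficacy will be confirmed in immunocompetent mice.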